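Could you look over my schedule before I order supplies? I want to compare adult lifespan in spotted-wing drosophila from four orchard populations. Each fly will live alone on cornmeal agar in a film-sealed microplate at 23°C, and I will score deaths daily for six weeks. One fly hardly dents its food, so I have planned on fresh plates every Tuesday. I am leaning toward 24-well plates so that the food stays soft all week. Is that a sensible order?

Spend the money on more 96-well plates and replace them every 2–3 days. In a sealed well of moist food, the likelier danger is condensed water. Droplets build up and appear to kill flies accidentally. Tolerance varies among strains, so a vulnerable orchard population could seem to age quickly. Bigger wells are no remedy and may be worse for old flies.

1. Dispense about 170 µL of food per well, and seal once it is cool and its surface is dry.
2. Cut a cross above each well so you can aspirate flies without anesthesia.
3. Move every population on Monday, Wednesday and Friday, preserving well positions.
4. Keep the temperature even with a fan and uniform lighting.
5. Log droplets and any wet or stuck bodies.

This advice rests on limited evidence from male Drosophila melanogaster, and condensation is not a proven cause. Before relaxing the schedule, pilot weekly against frequent changes for all six weeks, in each population and sex, with replicate plates and ordinary vials. Let the most sensitive population set the interval for all four.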